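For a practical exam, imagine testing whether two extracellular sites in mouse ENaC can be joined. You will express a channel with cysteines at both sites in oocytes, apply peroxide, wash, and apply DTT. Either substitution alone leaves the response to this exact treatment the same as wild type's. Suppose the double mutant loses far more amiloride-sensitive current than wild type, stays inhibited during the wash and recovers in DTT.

**1. When does extra peroxide inhibition give a false impression of a crosslink?**

It does so when one cysteine produces the extra loss without its partner. Certain engineered cysteines in ENaC expressed in oocytes, such as mouse αE557C, make peroxide more inhibitory on their own, and DTT fails to restore the current. Comparing only the double mutant with wild type cannot separate that effect from linking. Such pairs call for a short, dilute copper pulse.

**2. Does that problem apply to this pair?**

It does not. Each substitution alone behaves like wild type under the same treatment, which excludes a single-cysteine effect whatever its chemistry. The additional inhibition here needs both cysteines. Its persistence through the wash and its reversal by DTT are also what a disulfide predicts.

**3. How should you proceed and report the result?**

Keep peroxide as the oxidant. Divide each oocyte's amiloride-sensitive current after the wash by its baseline value, and compare the double mutant with wild type. Report the additional, reversible loss as evidence that the two sites crosslink and that linking them reduces current.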